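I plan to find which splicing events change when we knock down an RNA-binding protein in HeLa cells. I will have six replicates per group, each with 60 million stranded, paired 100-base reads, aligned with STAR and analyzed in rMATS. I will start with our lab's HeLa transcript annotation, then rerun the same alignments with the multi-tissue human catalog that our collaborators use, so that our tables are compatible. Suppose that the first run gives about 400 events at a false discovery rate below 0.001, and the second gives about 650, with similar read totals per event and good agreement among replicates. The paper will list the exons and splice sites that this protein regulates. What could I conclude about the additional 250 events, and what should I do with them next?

It is tempting to conclude that the larger catalog uncovered 250 more regulated events. Some may be real additions, since your HeLa annotation could omit isoforms that appear only after knockdown.

Noise is an unlikely explanation with six consistent replicates and that threshold, and the alignments have not changed. A different set of tests can move borderline events across the cutoff, however, and 250 is only a net difference.

The larger issue is what rMATS calls an event. It compares two forms defined largely by the annotation, without requiring every junction in them to be observed. A multi-tissue catalog supplies many forms that HeLa may never make. One truly regulated exon can then appear repeatedly with different flanking exons, or its junctions can drive an apparent mutually exclusive exon or alternative splice site event whose other features are unused.

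Do your read totals and replicate agreement exclude this? They do not, because reads borrowed from a real change would be just as abundant and reproducible. The false discovery rate addresses whether the counts differ, not whether the event is correctly described. That matters when your paper will name particular exons and sites.

I would therefore treat the additions as candidates, not yet as new targets. Match the two runs by coordinates and group events that share changing junctions. Then, from your existing alignments, count each defining junction separately, requiring reproducible support for both forms, in either condition, including both sides of an included exon. Apply the same rule to the original 400. List each supported, changing exon or site once, and keep the full catalog table as a supplement for your collaborators.

I expect a substantial share of the additions to collapse into changes you already found, leaving fewer new targets. I am confident that the count alone cannot establish 250, but cannot predict how many will survive.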